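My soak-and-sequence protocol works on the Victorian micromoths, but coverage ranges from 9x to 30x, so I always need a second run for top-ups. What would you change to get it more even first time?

I'd pool by usable coverage, measured in a shallow pilot. Equimolar libraries from old moths differ in endogenous content and insert length, so equal reads give unequal depth.

Sequence about a million reads per library on a small flow cell or shared lane. After trimming, merging and mapping, calculate unique mapped bases per microlitre pooled, divide by genome size, and repool in inverse proportion. Your worst libraries may need about three times the share of your best. Dilute strong ones so that you pipette at least 2 µl, and allow 20% spare sequencing.

Your existing runs will show what else to change:

- If the low samples have short inserts or poor mapping, give them more reads, and consider single-stranded libraries below about 50 bp.
- If they simply got fewer reads, quantify by qPCR, correct for fragment size and remove adapter dimers. That alone may make the pilot unnecessary.
- If they have high duplication, make another library from more extract, because topping up mostly rereads the same molecules.

If a pilot takes as long as a top-up, weight the pool using results from similar specimens. Check body size as well as age and collector, since stouter moths, often the females, may dry more slowly and give weaker libraries. This doesn't hold everywhere, so see whether they did worse within each collection in your existing runs. If so, give them most of the spare sequencing, and choose slimmer specimens when either will do.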